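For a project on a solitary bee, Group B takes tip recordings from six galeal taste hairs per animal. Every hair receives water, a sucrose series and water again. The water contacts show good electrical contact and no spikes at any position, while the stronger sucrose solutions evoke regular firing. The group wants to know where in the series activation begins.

Most people would first compare sucrose with water using all six hairs.

**When does that mislead?**

It misleads when hairs produce unsortable water spikes that solutes suppress, as galeal A-type hairs 4–6 do in Bombus terrestris. The blank then overstates the background, so only hairs 1–3 are used.

**Does that apply here?**

No. Every blank is silent, leaving no water firing to suppress.

**How should the group proceed?**

They should keep all six hairs, nest hairs within bees, and report the lowest concentration significantly exceeding water after multiplicity correction.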